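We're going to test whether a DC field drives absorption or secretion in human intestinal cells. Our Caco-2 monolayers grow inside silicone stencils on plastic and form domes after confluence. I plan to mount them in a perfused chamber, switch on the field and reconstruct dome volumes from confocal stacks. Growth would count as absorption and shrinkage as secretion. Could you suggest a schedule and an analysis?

A dome forms when fluid collects beneath a monolayer and lifts it. Its volume reflects transport, leakage and the mechanics of its wall, so shrinkage alone cannot be scored as secretion. In some kidney epithelial cultures, domes deflate in a field while the surrounding sheet migrates, yet inflate where PI3K inhibition stalls that movement. This is not established for Caco-2, so begin with a check.

1. Prepare four groups: untreated, field only, drug only, and field plus drug. Match the solvent in all four.
2. Remove the stencils before dosing, since silicone can absorb the drug.
3. Try the PI3K inhibitor LY294002 at 25 µM first. Preincubate for 60 minutes at 37 °C and perfuse at the same concentration. Avoid 50 µM, which can reverse migration.
4. Start at 7.5 V/cm, with one hour of baseline, four hours of stimulation and three of recovery.
5. Collect 1 µm confocal slices every ten minutes, including the flat monolayer around each dome.
6. Track that monolayer. In the drug groups, select domes whose surroundings barely move, without looking at their volumes.
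7. Divide each dome's volume by its baseline value and compare the groups.

If domes inflate in the field without the drug, skip the drug from then on. If the sheet keeps migrating under treatment, adjust the dose. If domes deflate in stationary surroundings, test for leaks. If the two drug groups inflate equally, do not attribute the swelling to the field.

If stalled domes inflate more than the drug-only controls, report field-driven inflation under PI3K inhibition. Label those plots as volume change rather than absorption or secretion.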